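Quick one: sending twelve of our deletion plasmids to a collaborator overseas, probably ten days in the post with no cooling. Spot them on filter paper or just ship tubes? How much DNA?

Spot them on filter paper. Dried DNA easily survives ten days unrefrigerated and can't leak.

Put about 500 ng of each, in 2 to 5 µL, inside a labelled pencil circle on clean Whatman paper. Make duplicates, dry completely and bag each plasmid separately to prevent cross-contamination. Tubes also work: send 20 µL at 50 to 100 ng/µL in TE, in padded screw caps.

Tell your collaborator to cut out each spot with a fresh blade, soak it in 50 µL TE for 10 to 30 minutes and transform 2 to 5 µL. They should check the recovered clones by digest or sequencing, since deletions are easily mixed up.

Include maps and antibiotic resistances, and declare it as non-infectious plasmid DNA for research.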